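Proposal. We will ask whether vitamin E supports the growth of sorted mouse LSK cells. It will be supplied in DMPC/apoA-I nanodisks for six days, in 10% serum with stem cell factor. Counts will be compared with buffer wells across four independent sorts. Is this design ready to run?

Review. The control withholds both the test substance and its support, so any activity of the support will be assigned to the substance. In malaria parasites, for instance, the DNA-binding protein TetR can activate a reporter alone, making domains fused to it look effective.

Your support is the disk, and it could make vitamin E appear beneficial in all four sorts. Empty disks increase total cells and absolute LSK numbers in these cultures, without detectable β-catenin stabilization. The cause is unknown, and HDL's suppression of progenitors in vivo is no guide.

Please add vitamin-free disks with identical lipid, apoA-I, detergent and feeding. Report both counts, and credit the vitamin only with the gain over those disks, paired by sort.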